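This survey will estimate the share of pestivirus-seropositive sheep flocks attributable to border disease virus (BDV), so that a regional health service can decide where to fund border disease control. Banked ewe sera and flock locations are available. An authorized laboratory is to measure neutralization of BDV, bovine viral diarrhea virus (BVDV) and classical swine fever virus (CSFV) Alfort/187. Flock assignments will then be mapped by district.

A map drawn from those three viruses could count flocks infected with the Italian ovine pestivirus as BDV flocks and misdirect the funding. Antibodies to this CSFV relative neutralize genotype 2 CSFV strongly, but generally rank genotype 1 strains such as Alfort/187 below BDV.

**Testing.** All sera will also be titrated to endpoint against Diepholz (subgenotype 2.3) and, if procurable, the ovine virus in the initial run. No genotype 1 result will be required to qualify.

**Classification.** Each genotype will be a separate variable. Sera whose genotype 2 or ovine virus titers stand well above BDV and BVDV will be classed as suspected CSFV-related, since these titers cannot reliably separate the ovine virus from CSFV.

**Scope.** The pattern is known in pregnant ewes roughly six weeks after experimental infection with a single isolate. It is not established for the older or mixed infections a serum bank may contain.

**Outputs.** Suspected CSFV-related flocks will stay in the seropositive denominator but will not count toward BDV. We will map them separately and refer them promptly to the veterinary authority.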